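What else might a "specific" probe be finding? I've been reading about PCR primers for the diatom Pseudo-nitzschia. In Arctic water they also amplify a diatom of another genus, giving a product of believable size and inflating the species count. Specificity holds only among the candidates examined, so a new setting calls for independent identification.

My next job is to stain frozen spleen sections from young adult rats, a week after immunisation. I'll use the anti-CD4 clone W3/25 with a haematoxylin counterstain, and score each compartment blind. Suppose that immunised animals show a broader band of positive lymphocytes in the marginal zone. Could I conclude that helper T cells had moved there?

I'd be naming cells from one probe, on an expectation learned in mice. The antibody corresponds to the primers, and lymphocyte shape is no more decisive than product size. Resident B cells would be my other diatom, so an expanded B-cell zone could read as T-cell migration.

Most rat marginal zone B cells carry CD4 themselves, nearly half at T-cell intensity, while follicles stay largely negative. A positive band is therefore expected without any arriving T cells. I'll co-stain CD4 with IgM or HIS57, add CD3 or TCR staining, and claim T-cell accumulation only if cells positive for both CD4 and that T-cell marker increase.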